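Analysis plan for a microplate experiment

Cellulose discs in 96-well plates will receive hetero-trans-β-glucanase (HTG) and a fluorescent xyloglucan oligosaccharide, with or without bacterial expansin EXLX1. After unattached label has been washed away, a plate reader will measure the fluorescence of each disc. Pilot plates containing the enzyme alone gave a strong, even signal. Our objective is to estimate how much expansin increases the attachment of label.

The usual approach selects the brightest enzyme-only condition, but HTG's optimum, pH 5.5, is where expansin's effect nearly vanishes. We will instead run triplicate pilot wells at pH 4.5, 5.5, 6 and 6.8 and compute fluorescence with expansin over fluorescence without, after inactive-HTG correction. The highest repeatable ratio with signal well above background will fix the main experiment's pH. We anticipate 4.5, with smaller gains at 6–6.8, though this needs confirming with fluorescent label. All wells will contain 0.33 mg/ml bovine serum albumin, which controls for generic protein effects without abolishing expansin's action.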